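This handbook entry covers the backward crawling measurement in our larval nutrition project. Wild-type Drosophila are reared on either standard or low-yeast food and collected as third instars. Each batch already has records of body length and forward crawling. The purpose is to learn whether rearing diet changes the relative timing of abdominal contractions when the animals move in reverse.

1. Fasten one filament of dental floss around the thorax and leave it tied. Persistent constriction elicits 3–10 backward waves per bout, whereas waiting or prodding gives too little sustained crawling.
2. Indent the body without cutting it, matching the degree of indentation across body sizes. Pilot both diet groups, because neither the ideal tension nor the response of underfed larvae is established.
3. Place the larva on 0.8% agarose and invert the dish to expose the denticle bands. Allow 30 seconds for settling, then film for 1–2 minutes at 30 frames per second.
4. Score only straight bouts of three or more waves, because bending distorts segment lengths.
5. Calculate the multitaper coherence of each abdominal length trace with A7 at A7's dominant frequency, f. Require significance, since phase is otherwise unreliable.
6. Regress delay, which is unwrapped phase in degrees divided by 360f, on segment number. Multiply the absolute slope by f so that animals with different periods can be compared.
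7. Log the results as constriction-induced, because they do not measure natural reversal rate or speed.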